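# The detergent LDAO removes CpG from solution and can distort adsorption measurements

A detergent used to keep a protein soluble can take an oligonucleotide out of solution with no adsorbent present. In 2 mM phosphate with 0.15 M NaCl, 0.05% w/v lauryldimethylamine oxide (LDAO) lowers recovery of the oligonucleotide adjuvant CpG 1018. At pH 5.8, the detergent causes visible precipitation. At pH 7.0, CpG is still lost, probably in the same way, but no precipitate is visible.

This matters when you measure adsorption to an aluminum adjuvant by centrifuging and counting the CpG missing from the supernatant as bound. That method cannot distinguish adsorption from precipitation. Normalizing to the usual aluminum-free control hides the problem, because that control also contains LDAO and also loses CpG. Equal losses in the two tubes cancel, while unequal losses push apparent binding up or down.

Be especially careful with negatively charged adjuvants, such as aluminum phosphate, or aluminum hydroxide in high (200 mM) phosphate. Both show partial apparent binding in 0.05% LDAO, although CpG is itself negatively charged. Detergent-driven loss is one possible contributor, but real adsorption, for example by ligand exchange, is also possible.

Results on this detergent effect differ between labs, so check it in your own buffer. Take replicate aluminum-free CpG tubes, with and without your final LDAO concentration, through your usual incubation and centrifugation, and compare supernatant absorbance at 260 nm against matched blanks. A drop with LDAO beyond replicate scatter means your assay is affected.

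To limit the loss, reduce LDAO. At 0.004%, CpG alone at 0.6 mg/mL stays fully in solution overnight at 2–8 °C at both pH values. With antigen present, some loss may persist even at 0.001–0.004%, so confirm recovery with antigen but without aluminum. If loss persists, first try omitting LDAO on a small scale, watching that the antigen stays soluble. A workable way to formulate with aluminum hydroxide is to adsorb CpG in 2 mM phosphate with 0.15 M NaCl at pH 7.0 before adding antigen, for final concentrations of 0.3 mg/mL CpG and 0.75 mg/mL aluminum adjuvant.

Whether other CpG sequences, detergents or buffers behave alike isn't established. Ordinary supernatant depletion is fine where CpG is fully recovered without aluminum. By default, count the LDAO from every stock, keep it as low as the antigen allows, and include a detergent-free reference. Do not take partial depletion in 0.05% LDAO as proof of binding, even when the control looks clear.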